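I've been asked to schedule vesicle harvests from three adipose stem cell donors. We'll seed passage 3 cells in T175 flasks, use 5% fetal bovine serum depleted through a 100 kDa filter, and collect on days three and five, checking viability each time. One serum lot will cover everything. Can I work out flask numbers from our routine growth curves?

Serum batch variation would be the obvious concern, but we're using a single lot.

Those curves, however, describe cells fed whole serum, and ours will have been sorted by size. A membrane holds back bulky molecules and whatever travels with them, whether or not the cells need them. Here the target is bovine vesicles, and the accompanying loss is nearly nine tenths of the protein and about half the TGFβ activity. I'd probably overestimate day-five cell numbers and book too few flasks.

So ultrafiltered serum can slow growth while my viability checks pass, and even 10% may not rescue it. PEG precipitation clears about as many particles, keeps roughly four times the protein and, on limited evidence, sustains growth at 5%.

I'll add 25 mL of sterile 50% w/v PEG 6000 to 100 mL of serum, leave it overnight at 4°C, spin at 1,500 × g for 30 minutes and sterile-filter the supernatant. I'll then count cells over five days at 5%, against untreated serum at the equivalent 4%, and book flasks from that curve.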